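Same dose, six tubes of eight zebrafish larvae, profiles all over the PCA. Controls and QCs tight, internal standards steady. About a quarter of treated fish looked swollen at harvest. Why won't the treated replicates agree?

Most likely, each tube caught a different number of swollen fish. With a quarter affected, pools of eight will commonly contain anywhere from zero to four, and edematous larvae can dominate a profile. Your controls and standards argue against an analytical problem.

- If you recorded swollen fish per tube, color the PCA by that count. A gradient would support this explanation.
- If scores follow exposure well or plate instead, suspect uneven dosing. Use one mixed solution and measure water concentrations.
- If total signal drives the spread, try probabilistic quotient normalization. Avoid wet weight, which edema inflates.

Next time, score and extract larvae individually, 8 to 12 each of swollen, normal-looking and control, excluding dead fish. At 96 to 120 hpf, one larva can give as many usable features as a pool on a sensitive LC-MS. This varies between labs, so first compare filtered feature counts from one, two and ten larvae. If singles fall short, pool by phenotype, keeping counts equal. About 200 treated larvae should yield six swollen pools. Otherwise, harvest before swelling begins or lower the dose.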